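To measure an RNA modification called m1A, biologists count the stops and errors it causes in a copying enzyme. But the enzyme sometimes reads through correctly, more often at some sites than others, possibly because of folding. A calibration from an easily detected site then undercounts elsewhere.

Membrane researchers meet something similar when squeezing tiny lipid discs until they gel. Pressures established for empty discs can leave protein-loaded ones fluid, probably because the protein disorders its neighbours. In each case, a yardstick silently assumes that the next subject resembles the last.

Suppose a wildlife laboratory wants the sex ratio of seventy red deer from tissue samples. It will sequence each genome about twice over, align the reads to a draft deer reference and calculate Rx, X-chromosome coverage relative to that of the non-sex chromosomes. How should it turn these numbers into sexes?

The handiest yardstick is human: confidence intervals above 0.80 mean female, and below 0.60 male. People would then be the empty discs, and deer the loaded ones. Sheep give grounds for suspicion. On their Oar_v4.0 reference, possibly because it is incomplete, even well-sequenced females average about 0.74 and males 0.42. Typical ewes go unassigned, and a similar shift would make the deer look mostly male.

The laboratory should plot its values, confirm two clusters roughly twofold apart, and place two cutoffs between them. For those sheep, intervals wholly above 0.65 or below 0.50 are the starting rule. Deer need limits from their own clusters, checked with known stags and hinds.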